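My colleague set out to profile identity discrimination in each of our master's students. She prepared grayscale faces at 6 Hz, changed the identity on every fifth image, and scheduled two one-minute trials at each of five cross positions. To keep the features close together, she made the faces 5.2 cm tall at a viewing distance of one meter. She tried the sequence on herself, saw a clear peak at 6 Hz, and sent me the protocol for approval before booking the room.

I would approve this after one essential change, which is to make the faces at least 11.7 cm tall. That takes them from 3° to about 6.7°, where individual detection reaches its plateau. At the present size the identity signal is so weak that she should expect only about one student in seven to be significant at every position. Packing the features together does not evidently remove fixation effects either. Her 6 Hz peak shows synchronization, but it would almost certainly appear with inadequate faces too.

She can budget for detection using p^k, where p is the success rate per condition and k is the number of conditions. Rough planning rates of 0.6 for her faces and 0.85 for larger ones give about 8% and 44% over five positions. Both estimates err on the low side.

She should keep five crosses, placed on the two eyes, just below the nasion, on the nose and on the mouth. If bookings force her down to one, the point below the nasion at 6.7° is a fair compromise that should detect about six students in seven. Its superiority is not established.

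For analysis, she should pick oddball harmonics from the group spectrum and discard base-rate multiples. For every student and position, she should add the segments centered on those harmonics and pool the occipitotemporal channels. About 20 nearby bins, minus the immediate neighbors and the two most extreme, supply the noise estimate. Subtracting their mean from the target amplitude and dividing by their SD gives z, which must exceed 1.64.

Preferences should be examined only if most students pass everywhere. She can then flag any position whose baseline-corrected amplitude is over 2.5 scaled median absolute deviations above that student's median, and record again to confirm it, because noise near threshold can mimic a preference. Anyone who looks weak needs retesting at other positions. A short pilot will show whether her own images need longer trials.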